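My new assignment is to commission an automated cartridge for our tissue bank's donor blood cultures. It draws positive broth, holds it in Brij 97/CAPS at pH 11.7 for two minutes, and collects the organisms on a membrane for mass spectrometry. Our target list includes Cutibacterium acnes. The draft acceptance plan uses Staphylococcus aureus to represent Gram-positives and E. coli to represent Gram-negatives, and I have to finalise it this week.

A spectrum can only show what stays on the membrane. This chemistry reportedly lyses C. acnes despite its thick wall, and often meningococci, so they wash away. Automation does not remove that risk, and S. aureus cannot stand in for other Gram-positives. Findings are sparse and inconsistent across laboratories, so I will run each target through our cartridge from seeded bottles containing blood, alongside E. coli, and confirm that its colonies identify. Any species that repeatedly fails only through the cartridge will be identified from subculture of untreated broth, incubated anaerobically for C. acnes.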